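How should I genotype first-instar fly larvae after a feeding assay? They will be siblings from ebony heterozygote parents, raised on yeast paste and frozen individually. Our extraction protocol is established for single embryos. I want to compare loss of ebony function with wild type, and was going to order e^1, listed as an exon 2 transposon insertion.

DNA yield needn't worry you, since your extraction already copes with embryos. Consider instead that all you know about the lesion comes from a catalogue. A mutant can look right without matching its description, and a test aimed at the described change then misses it. Your mutants could land in the control group, hiding any feeding difference.

Some e^1 stocks do give wild-type-sized products across the annotated insertion. The reason is unknown and labs' experiences vary, so test dark homozygous adults before relying on that site.

As you only need loss of function, I would order e^11, which has a confirmed deletion of about 500 bp. Compare overlapping amplicons from mutant and wild-type adults, sequence the shortened one, and put primers outside both breakpoints. A 900 bp wild-type product then becomes about 400 bp, and known heterozygous larvae should show both. If you want to verify the loss, use a western blot, because Ebony protein is undetectable even though the mRNA can be elevated.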